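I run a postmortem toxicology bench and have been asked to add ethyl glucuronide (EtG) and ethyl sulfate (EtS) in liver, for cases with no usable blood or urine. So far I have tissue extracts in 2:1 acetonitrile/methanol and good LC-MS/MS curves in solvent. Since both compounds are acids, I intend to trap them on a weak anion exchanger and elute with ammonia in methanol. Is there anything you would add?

A quick run could make a weakly positive liver look negative, because that eluent can release matrix components that mask or suppress your peaks. Acidity alone does not tell you where those components elute.

Try 100 mg aminopropyl silica, conditioned with 1 mL each of methanol and 1% aqueous formic acid. Load, wash with 1 mL methanol and dry under vacuum. The crucial change is to elute with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile, which should take EtS off while EtG and interferences remain. Follow it with 1 mL of 1% formic acid in methanol to clear the interferences, then 1 mL methanol, discarding both. Dry once more and release EtG into a new vial with 1 mL of 3% formic acid in methanol. Keep that order, and combine the fractions only after evaporation, or ammonium formate will suppress your signal.

This selectivity is known for meconium and cannot be assumed for liver. Test all fractions from spiked blank liver, cut the wash strength or volume if EtG leaks, and use matrix-matched calibration.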